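**Interpreting a failed conversion**

A peptide attached to a gap in DNA's bases almost stops the repair enzyme APE1 from cutting there in standard buffer, even with excess enzyme. With little magnesium and slight acidity, the site is slowly cut, for unknown reasons. In general, conditions established for one subject can make another seem incapable.

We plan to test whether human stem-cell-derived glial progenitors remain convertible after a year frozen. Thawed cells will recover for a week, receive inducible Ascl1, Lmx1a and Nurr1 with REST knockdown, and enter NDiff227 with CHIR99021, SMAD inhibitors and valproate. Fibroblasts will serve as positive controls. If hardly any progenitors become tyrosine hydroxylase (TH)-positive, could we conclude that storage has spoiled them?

The fibroblasts correspond to the enzyme's ordinary substrate, the progenitors to the peptide-bearing site, and the medium to the buffer. A working control would not show that the conditions suit both. Even healthy glial progenitors give only 1–2% TH efficiency in this medium, so you could discard a sound cell bank. Unlike the enzyme's problem, this one calls for replacing the base and withdrawing a whole cocktail, which normally raises efficiency about twelvefold.

1. Include unfrozen glial progenitors as the control. Fibroblasts prefer another base and benefit from CHIR99021.
2. Begin 2 µg/mL doxycycline one day after transduction, and continue it throughout.
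3. On day 3, change to B27/Neurobasal with growth factors, without CHIR99021, SMAD inhibitors or valproate.
4. Count TH-positive cells on day 14, and suspect storage only if thawed cells fall short of unfrozen ones in this medium.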